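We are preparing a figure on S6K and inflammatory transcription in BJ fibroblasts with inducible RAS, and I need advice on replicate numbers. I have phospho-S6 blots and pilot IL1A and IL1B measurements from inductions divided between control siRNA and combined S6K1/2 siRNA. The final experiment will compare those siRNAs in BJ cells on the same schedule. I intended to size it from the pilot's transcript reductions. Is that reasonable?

It is reasonable. Knockdown data mislead when they are used to forecast an inhibitor's effect, since LY2584702 can suppress phospho-S6 while lowering IL1A and IL1B far less than depletion does. You are using knockdown to forecast the same knockdown, with the same cells and endpoints, so your pilot is the right source.

Subtract the control ΔCt from the knockdown ΔCt within each pilot induction. Call the mean of these differences δ and their standard deviation s. You need roughly 9.5(s/δ)² + 3 pairs for 80% power, testing each gene at two-sided α = 0.025. Should your data indicate a halving, δ would be one cycle, and an s of 0.5 would call for six pairs. Let the more demanding gene set the number, and add a little because pilot estimates are imprecise.

Count independent inductions as replicates, and average the technical wells. Confirm that both kinase proteins are depleted and that the cells remain arrested. Then analyze the paired differences and present each fold change with its confidence interval.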